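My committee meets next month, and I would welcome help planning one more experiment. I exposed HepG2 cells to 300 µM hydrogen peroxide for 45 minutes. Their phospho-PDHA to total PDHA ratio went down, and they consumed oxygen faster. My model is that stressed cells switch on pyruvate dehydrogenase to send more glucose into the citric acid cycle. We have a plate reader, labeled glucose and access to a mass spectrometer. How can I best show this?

Plan for the likelihood that the enzyme has slowed. Its DLAT subunit carries three cysteines whose reversible oxidation can outweigh the removal of inhibitory phosphate. Stressed cells may also burn more glutamine, so both observations are compatible with inhibition.

1. Give priority to measuring enzyme activity on your plate reader. Prepare mitochondria from treated and control cells with phosphatase inhibitors, and express rates per unit protein. Inspect any kit for DTT or similar reductants, which could restore the lost activity.

2. Keep seeding and harvest times identical, because cells can remove most of the peroxide within half an hour.

3. Supply carbon-13 glucose for five to ten minutes, then divide labeled citrate by labeled pyruvate. A lower ratio after peroxide supports reduced flux through the enzyme.

4. Run respiration with and without a glutaminase inhibitor. If glutamine explains the increase, expect peroxide to lower oxygen consumption once that route is closed.

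Not every group sees this inhibition, and your dose and duration need their own test. Let the activity and tracing results determine which model you present.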